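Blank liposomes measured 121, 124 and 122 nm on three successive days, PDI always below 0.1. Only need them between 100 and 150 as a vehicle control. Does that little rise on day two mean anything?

No, a 3 nm shift is about 2.5%, which is ordinary measurement scatter for DLS. With no upward trend and a PDI below 0.1, your liposomes are uniform and comfortably within range, so go ahead and use them.

Keep storing them as you have been, and measure them on the day of use at the same dilution and temperature. I'd only look closer if the size climbed steadily by more than about 10%, the PDI rose above 0.2, or a second peak or sediment appeared.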